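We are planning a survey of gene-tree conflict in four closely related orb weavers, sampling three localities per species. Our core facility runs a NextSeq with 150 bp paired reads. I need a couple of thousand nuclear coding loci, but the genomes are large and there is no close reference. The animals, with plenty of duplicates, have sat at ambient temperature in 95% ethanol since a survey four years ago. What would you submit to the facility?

I would submit amplified cDNA from those animals. Years in strong ethanol can leave enough RNA for BUSCO recovery of around 90% and thousands of single-copy loci in common. Genomic libraries would spend most of your run outside genes, and capture would return only what you baited.

Begin with a small batch that includes your earliest collections, leaving duplicates as vouchers. Blot off the ethanol and reduce each entire spider to powder over liquid nitrogen. Purify its RNA using 900 µl TRIzol and 8 µl glycogen, or proportionally more for large females. Ask the core for Pico traces and judge the spread of sizes, because arthropod 28S often splits naturally and misleads the score. Send the best through low-input cDNA synthesis, amplification and Nextera XT.

Assemble each individual with rnaSPAdes and filter out prey and microbes before calling orthologs. RNA survival does not depend on the instrument, but shorter reads may affect assembly. Check how many BUSCOs are fragmented, and subsample reads to set the depth before committing the other specimens.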